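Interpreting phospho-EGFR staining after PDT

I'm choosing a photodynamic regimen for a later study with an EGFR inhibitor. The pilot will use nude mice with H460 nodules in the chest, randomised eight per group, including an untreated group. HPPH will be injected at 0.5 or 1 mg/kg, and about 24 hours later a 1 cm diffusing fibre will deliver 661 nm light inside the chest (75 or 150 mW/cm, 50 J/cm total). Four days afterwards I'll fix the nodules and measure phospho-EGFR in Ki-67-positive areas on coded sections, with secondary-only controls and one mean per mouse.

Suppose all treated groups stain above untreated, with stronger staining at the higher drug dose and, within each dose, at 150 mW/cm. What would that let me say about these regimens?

If this result misled you despite clean controls, I would look first at fixation. Phospho-epitopes decay while fixative penetrates, so larger untreated nodules could stain more weakly than smaller treated ones, which secondary-only sections cannot reveal. To create your whole pattern, though, preservation would have to track both drug dose and light rate. That is unlikely with small nodules fixed promptly at similar thickness. Bright rims with pale viable centres would be the warning sign.

Nonspecific staining of dead tissue could also track treatment intensity, but scoring Ki-67-positive areas largely removes that problem. It does mean you are measuring survivors, so increased signalling within cells and preferential survival of cells already rich in phospho-EGFR would look alike.

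You could reasonably say that these regimens leave proliferating tumour with more phospho-EGFR at day four, most after 1 mg/kg at 150 mW/cm. That makes this regimen a sensible candidate for the inhibitor study. The staining doesn't establish which regimen kills most tumour or whether the survivors depend on EGFR, so weigh tumour burden and tolerability in your choice, and let the combination study test dependence.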